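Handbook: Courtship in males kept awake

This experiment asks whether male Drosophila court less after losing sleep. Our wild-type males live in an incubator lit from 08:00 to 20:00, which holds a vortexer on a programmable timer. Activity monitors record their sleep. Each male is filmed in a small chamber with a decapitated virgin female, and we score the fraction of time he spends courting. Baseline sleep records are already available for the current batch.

1. **Shake from 20:00 until noon the next day, for 15 seconds per minute.** This is ZT12-ZT4, counting from lights-on, and it is the choice that matters most. Sixteen hours impairs courtship severely. Stopping at 08:00 leaves it close to normal, although twelve hours from midnight to noon (ZT16-ZT4) does reduce it.

2. **Shake another group from 04:00 to noon, for 30 seconds per minute.** Total shaking is window length times the fraction spent shaking, so both groups get four hours. Much stronger courtship after the short window points to prolonged sleep loss as the cause of the deficit. Do not substitute males shaken the previous day, since they have had a night to recover from mechanical stress.

3. **Keep undisturbed males away from the vibration.** Test them alongside the others, because time of day can affect courtship. Plan on about 24 males per group.

4. **Begin a 10-minute recording at 12:30.** A fixed delay gives both shaken groups equal recovery time.

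5. **Measure lost sleep and rebound in parallel flies.** Compare sleep after shaking with the same clock hours before deprivation. Expect rebound after the long window and little or none after the short one. Lost sleep alone does not establish high sleep need.

6. **Track walking.** Deprived males should be slower but mobile. An immobile male tells you little about his inclination to court.

7. **Report the window and test time with every conclusion.** Moving the window also moves the assay, so their effects are not separated. To map the response, run 12-hour and 16-hour windows ending at both 08:00 and noon, with rested controls for each ending.

Support for these timings is limited to one strain and assay arrangement. Pilot any new stock or chamber, and do not assume they apply to female receptivity.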